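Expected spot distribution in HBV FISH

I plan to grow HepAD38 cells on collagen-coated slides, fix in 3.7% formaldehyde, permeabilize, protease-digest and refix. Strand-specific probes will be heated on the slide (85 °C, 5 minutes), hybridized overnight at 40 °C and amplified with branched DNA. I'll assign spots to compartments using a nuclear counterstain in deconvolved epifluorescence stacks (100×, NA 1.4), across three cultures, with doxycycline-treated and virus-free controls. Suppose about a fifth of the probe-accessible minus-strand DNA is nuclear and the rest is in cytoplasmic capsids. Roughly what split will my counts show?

Follow one of your minus strands through the protocol. It sits in a cytoplasmic capsid or in the nucleus until formaldehyde stops transport and crosslinks its surroundings within minutes. Protease loosens the protein around it, and refixation secures that meshwork. At 85 °C it separates from any partner strand, but it is still a roughly three-kilobase molecule entangled in a fixed cell. During the overnight wait it may bind probes, but it has no transport machinery to carry it into another compartment. Some loss is possible, but wholesale relocation is unlikely, and your fifth already refers to accessible molecules.

Could a strand lying just above the nucleus be called nuclear? Your optics resolve roughly 0.5 to 0.8 µm in depth, and a bright spot's centre can be located more precisely, while the nucleus is several micrometres thick. Only spots hugging its surface are ambiguous, and in spread cells most cytoplasm lies beside the nucleus. To turn 20% into 40%, a quarter of all cytoplasmic spots would have to be misassigned. A few percent is more plausible, provided you assign them in three dimensions.

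Our strand could also have neighbours so close that their spots merge. That would undercount cytoplasm in the most heavily loaded cells, but should matter little wherever spots are visibly separate.

You should see roughly 20% nuclear and 80% cytoplasmic, perhaps with the nuclear share a few points higher from boundary calls and merging. Your doxycycline control will show the small nuclear contribution from integrated HBV and any persisting cccDNA.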